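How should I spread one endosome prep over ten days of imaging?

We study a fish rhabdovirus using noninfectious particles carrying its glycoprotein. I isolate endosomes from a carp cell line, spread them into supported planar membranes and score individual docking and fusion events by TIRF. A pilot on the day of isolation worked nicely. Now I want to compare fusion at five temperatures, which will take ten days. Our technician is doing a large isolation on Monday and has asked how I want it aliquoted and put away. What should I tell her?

Best answer: Ask her to keep it at 4 °C and label every tube "Do not freeze." Single-use aliquots at −80 °C seem safer, but thawed endosomes can form malformed membranes that dock particles normally and no longer support fusion. You could spend days blaming your particles, and no later control will rescue the prep.

Refrigerated endosomes remain usable for up to two weeks, losing roughly a quarter of their fusion permissiveness, so your schedule fits.

Make membranes as you need them. On Monday, confirm that the membrane looks smooth and record a baseline efficiency, which is fused particles divided by docked particles. Choose one assay temperature as your reference, repeat both checks at that temperature every session, and compare the other temperatures with that day's reference. Otherwise, aging could pass for a temperature effect.

The evidence behind this advice is narrow and does not cover carp cells or your glycoprotein, so watch the reference. If it drops by much more than a quarter, isolate again. Biological replicates need their own isolations anyway.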